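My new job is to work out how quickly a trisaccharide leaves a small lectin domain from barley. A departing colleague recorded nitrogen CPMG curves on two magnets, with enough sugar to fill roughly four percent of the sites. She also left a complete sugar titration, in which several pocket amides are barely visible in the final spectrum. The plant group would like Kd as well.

It's tempting to give both states one R2, since the sugar weighs so little. But why haven't those pocket peaks come back? If remaining free-bound exchange can't explain them, the complex may be moving between conformations. That would raise its R2, and a shared-R2 fit would respond with too little bound protein. I could get convincing curves, correct shifts and a Kd perhaps ten times too large. I don't know that lectins behave this way, so I'll see whether warming restores the peaks.

I'll get Kd from the titration's fast-exchanging peaks. Counting P as total sites and L as total sugar, I'll set S = P + L + Kd and lock pB at [S − √(S² − 4PL)]/(2P). My Bloch-McConnell fit will have independent free and bound R2 values per residue and magnet, one kex, and one |Δω| per residue. The leaving rate is (1 − pB)kex, which I'll recalculate by refitting over plausible Kd values and concentrations.

High bound R2 values should land in the pocket. I'll also try the shared-R2 fit, check its Kd against the titration, and send both off-rates with the titration Kd.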